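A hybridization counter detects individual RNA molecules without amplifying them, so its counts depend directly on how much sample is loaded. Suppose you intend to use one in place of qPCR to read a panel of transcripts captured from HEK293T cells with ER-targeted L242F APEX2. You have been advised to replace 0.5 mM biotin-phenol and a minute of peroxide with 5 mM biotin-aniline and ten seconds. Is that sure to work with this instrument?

You can rely on recovering more RNA in these cells, because the gain occurs before any instrument is involved. That does not guarantee that every rare transcript will clear the detection limit.

To see why, write a transcript's background-subtracted count as C = N × p × r × d. Here N is its copy number, p the fraction tagged, r the fraction of tagged molecules recovered, and d the detection efficiency. The counter sets d, while the labeling chemistry sets p.

For a local and a distant transcript captured equally well once tagged, normalizing each to its input and taking the ratio leaves p(local)/p(distant). A useful change must therefore increase p(local) while preserving this ratio.

The usual 0.5 mM probe keeps p(local) low. Raising biotin-phenol to 5 mM increases it, but substantially increases p(distant) too. Biotin-aniline at 5 mM raises local recovery without a substantial off-target increase, meeting both requirements. Reducing peroxide exposure from sixty seconds to ten changes yield little and preserves specificity.

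For your panel, incubate with 5 mM biotin-aniline for 30 minutes at 37°C, apply 1 mM peroxide for 10 seconds, then quench, extract and capture the RNA for counting.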